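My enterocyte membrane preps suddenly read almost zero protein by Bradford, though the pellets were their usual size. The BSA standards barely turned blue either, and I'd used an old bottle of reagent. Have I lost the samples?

Your samples are almost certainly fine. The BSA standards failed too, which puts the fault in the assay, and the old reagent is the likeliest cause. Keep the preps on ice if you can repeat it today, or aliquot and freeze them at −80 °C, setting a little aside for measurement.

For a quick check, add 20 µL of fresh 1 mg/mL BSA in water to 1 mL of working-strength reagent, testing both the old bottle and a new or borrowed one. Bring both to room temperature and invert them first, as the dye can settle. You should see an obvious blue within five minutes.

- If only the new reagent works, discard the old bottle and repeat the assay.
- If both work, suspect the original standards or setup. Remake the standards, check whether the reagent needs diluting, and read at 595 nm.
- If BSA works in water but not in your sample buffer, the buffer is interfering. Dilute it or switch to BCA, which tolerates detergents well but dislikes reducing agents and high EDTA.

For the repeat, run standards from about 0.1 to 1 mg/mL and try the preps at 1:5 and 1:20, with matching buffer in the standards. Resuspend the membranes thoroughly before sampling, because clumps give low, erratic readings.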